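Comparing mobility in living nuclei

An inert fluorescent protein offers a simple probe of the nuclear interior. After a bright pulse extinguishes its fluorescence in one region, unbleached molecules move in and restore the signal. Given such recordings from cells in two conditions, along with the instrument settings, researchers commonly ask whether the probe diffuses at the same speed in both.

A lower fitted diffusion coefficient need not mean that most molecules have slowed. A few percent moving slowly can produce it, because they remain under the beam and bleach disproportionately. Laboratories disagree about whether this population exists, so examine your own recordings. Begin with a one-component fit for each condition, simulating the true pulse length and the wait before imaging. Average the residuals over nuclei, watching the first frames. Accept a second, slow component only where it corrects a repeatable misfit. Then compare the fast coefficient and slow fraction individually.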